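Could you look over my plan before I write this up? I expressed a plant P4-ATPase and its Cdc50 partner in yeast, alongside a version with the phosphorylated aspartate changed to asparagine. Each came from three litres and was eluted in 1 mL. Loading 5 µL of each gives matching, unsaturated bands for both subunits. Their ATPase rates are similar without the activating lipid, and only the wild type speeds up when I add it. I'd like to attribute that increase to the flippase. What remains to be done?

The natural first move is to treat the mutant as a dead pump and assign the lipid-stimulated rate to your flippase. That reading is sound here.

It fails when the aspartate substitution depletes both subunits, as D560N does with Drs2p–Cdc50p. Any associated contaminant then dwindles along with the complex, so lost activity could belong to either. In that event you would switch to the dephosphorylation mutant, equivalent to Drs2p E342Q. But your lanes represent equal shares of equal cultures, and both subunits match. Your mutant's yield is normal, so keep it.

I would finish the work as follows.

1. Repeat the assay on independent preparations at your present three-litre scale, so that you can report variation between batches.
2. For each preparation, subtract the rate without activating lipid from the rate with it, and divide by the amount of complex.
3. Show the gel and both backgrounds beside those values, stating how you loaded the lanes.
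4. If the wild-type pair rescues a yeast flippase deletion strain, confirm that the mutant pair does not.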